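A floppy protein fragment can grip its partner through two motifs, one strong and one weak. After purification under unfolding conditions, the weak motif may barely engage, although its sequence is unchanged. Possibly some local structure that positions it fails to recover.

Antibodies that neutralise HIV at a particular sugar site often escape capture by an isolated envelope subunit, and are then assigned to other targets. They may prefer the assembled envelope, or the subunit may carry different sugars. In both cases, a convenient preparation understates an interaction that the native form supports.

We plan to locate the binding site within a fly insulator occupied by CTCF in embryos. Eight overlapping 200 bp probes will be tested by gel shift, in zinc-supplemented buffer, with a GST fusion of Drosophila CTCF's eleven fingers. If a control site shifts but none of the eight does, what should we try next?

This reagent also departs from the native form, and may have lost contacts or shape. The control resembles the strong motif: it works, and so conceals the deficiency. Concluding that another protein recruits CTCF could misassign the interaction, as happens with the antibodies. Gentler purification cannot replace deleted residues, however.

The isolated fingers miss some sites that whole CTCF binds, for reasons still unsettled, so these negatives are inconclusive. Express full-length GST-CTCF, which E. coli produces in active form. Retest all eight probes, starting at 0.2 µg and titrating, alongside GST alone, the known site and unrelated DNA. With clean controls, count a probe as bound even if only full-length protein shifts it.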